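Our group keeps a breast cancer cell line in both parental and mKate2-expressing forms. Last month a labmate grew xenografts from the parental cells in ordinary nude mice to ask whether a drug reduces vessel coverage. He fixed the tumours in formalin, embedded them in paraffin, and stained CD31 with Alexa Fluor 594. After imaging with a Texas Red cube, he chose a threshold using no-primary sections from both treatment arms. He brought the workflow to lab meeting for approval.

The workflow is sound, and he can keep his slides. The question worth a moment was which cells went into the mice. Tumours made from our mKate2 line could still glow after fixation, wax embedding and dewaxing. Because that glow passes through the same filters as Alexa Fluor 594, tumour cells could then be scored as vessels, and we would move CD31 to another channel.

He used parental cells in hosts that carry no reporter. These sections contain no mKate2, so there is no reason to change the secondary or prepare a reporter-only control. His no-primary sections already address ordinary background, including red blood cell autofluorescence and any change in background caused by the drug.

We agreed that he should finish in the normal way. He will outline viable tumour, exclude folds and necrosis, and apply his threshold to images taken at the same exposure. Dividing CD31-positive area by viable area and averaging the fields for each animal will give the values to compare between arms.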